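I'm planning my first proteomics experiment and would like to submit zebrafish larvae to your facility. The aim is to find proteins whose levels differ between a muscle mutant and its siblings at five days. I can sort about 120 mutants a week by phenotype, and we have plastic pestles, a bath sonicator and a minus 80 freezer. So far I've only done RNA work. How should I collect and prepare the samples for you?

Send us whole larvae, snap-frozen with as little liquid as possible, and leave the extraction to us. Aim for five biological replicates per group, with 20 to 30 larvae per tube. That gives ample protein, and you can collect it in one or two weeks. Each replicate should ideally come from a separate clutch, with mutants and siblings paired within it.

Raise both groups at the same density, leave them unfed and collect at the same time of day. Check your animal approval, since regulation often starts at five days. Anaesthetise them equally in tricaine, sort, euthanise by your approved method and rinse three times in ice-cold PBS. Transfer to 1.5 ml low-binding tubes, remove the liquid with a fine tip, freeze in liquid nitrogen or on dry ice, and store at minus 80. Little yolk remains at this age, so skip deyolking.

Your RNA habits will serve you well, but the main contaminants here are keratin and polymers. Wear nitrile gloves, tie back hair, avoid detergent-washed glassware, and leave out RNAlater and TRIzol. Ship on dry ice with a list of genotype, clutch, date and larval count, and include a spare sibling tube for a trial extraction.

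If you need to send lysates, agree the buffer with us first. A usual method is to grind each pool with a pestle in 100 µl of 5% SDS, 50 mM TEAB, heat at 95 °C for five minutes, bath sonicate until no longer viscous and spin for ten minutes at 16,000 g. About 50 µg by BCA is plenty.

Whole larvae are a good start because they contain so much muscle, though trunks are better if the mutant also has small eyes or cardiac oedema. Genotype a few spare larvae to confirm your sorting, and remember that for a recessive mutation, about two thirds of normal siblings are carriers. Contact us before collecting so we can run everything in one batch.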